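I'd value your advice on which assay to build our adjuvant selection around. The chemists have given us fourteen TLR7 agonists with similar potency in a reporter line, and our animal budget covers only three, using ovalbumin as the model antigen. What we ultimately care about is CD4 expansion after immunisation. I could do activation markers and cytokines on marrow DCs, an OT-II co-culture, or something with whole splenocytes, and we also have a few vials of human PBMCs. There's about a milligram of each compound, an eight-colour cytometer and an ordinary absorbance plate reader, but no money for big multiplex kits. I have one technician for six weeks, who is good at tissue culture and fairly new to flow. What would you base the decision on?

I'd base it on OT-II proliferation in a whole splenocyte culture with ovalbumin protein. That is closest to your endpoint and retains plasmacytoid DCs and B cells, which are major TLR7 responders missing from GM-CSF marrow cultures.

Start with 200,000 B6 splenocytes and 20,000 CFSE-labelled OT-II CD4 cells per round-bottom well. Spend two weeks practising the stain and titrating low-endotoxin ovalbumin from about 1 to 100 µg/ml, with and without R848. Choose a dose giving little division alone, since saturating antigen will hide adjuvant effects. Then test all fourteen at 10 nM, 100 nM and 1 µM, adjusted for their reporter potency, in three independent runs. Include vehicle, R848 and no-antigen controls. This uses only micrograms, so keep most of each compound dry for the mice.

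At 72 to 96 hours, stain for viability, CD4 and V alpha 2, and rank on the number of divided OT-II cells, using counting beads or a fixed volume. Add a congenic marker if you have one. That small panel, with saved gates, suits a newcomer. Freeze 24-hour supernatants from a duplicate plate for IL-12p40 and IL-6 ELISAs.

In GM-CSF DC co-cultures, TLR7 agonists can suppress proliferation through both nitric oxide and prostaglandin E2. Splenocytes may differ, but if R848 lowers division in your pilot, try 40 µM L-NMMA and 10 µM indomethacin separately and together, including in antigen-only wells. Blocking nitric oxide alone may rescue little. Keep the ranking free of inhibitors, since they could flatter a suppressive compound that does poorly in mice.

Use the last week to test your best five on the PBMCs, with IFN-alpha and TNF ELISAs, and drop any that are inactive if human use is the goal. Include R848, because plasmacytoid DCs survive freezing poorly. If the splenocyte pilot gives too narrow a window, switch to Flt3L marrow DCs pulsed with antigen and compound, then washed before adding OT-II cells. If flow is the obstacle, fall back on splenocyte IL-12p40.

No culture captures how long a compound stays at the injection site, which strongly affects how well TLR7 agonists work as adjuvants. Ask the chemists for solubility and lipophilicity, then take forward the best performer and two other good ones with different physical properties.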